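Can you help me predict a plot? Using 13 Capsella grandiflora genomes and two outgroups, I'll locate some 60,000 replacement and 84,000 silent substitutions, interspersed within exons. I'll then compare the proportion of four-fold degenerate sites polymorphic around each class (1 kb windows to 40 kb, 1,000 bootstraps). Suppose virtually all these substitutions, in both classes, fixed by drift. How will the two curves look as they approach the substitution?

Let's put distance from the substitution on the horizontal axis and four-fold polymorphism on the vertical. A sweep removes linked variation because it fixes quickly. Drift fixation is slow, leaves time for recombination, and has the same small local footprint whichever class we consider.

Could mutation rate separate the curves? Substitutions favour mutable regions, which also carry more polymorphism. But to fake a sweep, silent substitutions would need consistently more mutable kilobase-scale surroundings than replacements. With both interspersed in exons, we expect that bias to be largely shared. We can check by dividing by local four-fold divergence.

We should also consider background selection. Near either class we are inside a gene, where linked deleterious mutations can lower diversity. Replacements favour less constrained genes, which could lift their curve slightly, but that should be a small offset and would not produce a replacement-specific trough.

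So we draw two curves that run essentially together all the way in, with largely overlapping bootstrap bands. They need not be flat, and may well share a modest dip near zero because of their genic surroundings. We expect no extra dip around replacements, so the difference between the curves stays near zero.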